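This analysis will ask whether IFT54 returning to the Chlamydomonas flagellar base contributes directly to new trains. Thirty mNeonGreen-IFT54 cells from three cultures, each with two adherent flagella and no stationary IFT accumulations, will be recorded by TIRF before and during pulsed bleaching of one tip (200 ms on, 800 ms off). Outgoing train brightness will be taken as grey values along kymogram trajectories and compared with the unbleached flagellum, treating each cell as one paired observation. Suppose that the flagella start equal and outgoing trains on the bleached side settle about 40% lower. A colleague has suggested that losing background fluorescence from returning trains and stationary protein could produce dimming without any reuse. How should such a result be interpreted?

Tip bleaching makes returning IFT54 dark. If new trains drew only on a large, well-mixed cell body pool, outgoing trains would remain equally bright in both flagella. Local reuse would instead dim those on the bleached side.

The colleague's mechanism is real, because grey values along an outgoing trajectory include whatever overlaps it. To explain a 40% fall, however, the lost background would have to be two thirds as bright as the train itself, averaged along the track. Stationary accumulations are absent, and returning trains contribute only at crossings. As a rough estimate, outgoing trains about 0.4 µm wide in the image and 2 µm apart occupy a fifth of the flagellum. Returning trains carry the same protein flux about 1.5 times faster, so their average signal is around 13% of an outgoing train's. Removing it would cause roughly 10–15% dimming, which could inflate the effect but falls well short of explaining it.

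General depletion of fluorescent IFT54 would affect both flagella and is covered by the pairing. Stray bleaching light could dim outgoing trains directly, but a spot confined to the tip is roughly 10 µm from where they emerge, making a large effect there unlikely.

The result should be read as evidence that some returning IFT54 is reused in new trains at the same base without first mixing through the cell body, with the remainder supplied from the wider pool. The 40% is not an exact recycled fraction, since background loss raises it and incomplete bleaching lowers it. Measuring proximal track segments between crossings, with local background subtracted, would refine the figure using the existing recordings.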